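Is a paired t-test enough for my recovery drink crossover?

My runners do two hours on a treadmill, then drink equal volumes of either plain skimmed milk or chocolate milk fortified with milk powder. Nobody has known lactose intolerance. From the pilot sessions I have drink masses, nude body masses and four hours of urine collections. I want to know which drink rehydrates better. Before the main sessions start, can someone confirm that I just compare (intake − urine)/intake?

Your urine volumes come from water that the gut absorbed and the kidneys then excreted. Low urine output can therefore mean good retention or poor absorption. After hard exercise, carbohydrate from concentrated milk can go unabsorbed and hold water in the bowel, even without known lactose intolerance. Your formula counts that water as retained, which tends to flatter the fortified drink. Pairing does not fix this.

The essential change is to measure stool losses for each drink.

1. Calculate water consumed as drink mass minus solids, plus water from food and other drinks. Record lactose content and carbohydrate per kilogram of body mass.
2. Collect urine and stool separately. Weigh each stool, or weigh the runner before and after defecation with the bladder already emptied. Note consistency.
3. After a day of meals low in fermentable carbohydrate, record gut symptoms and breath hydrogen at baseline and every 30 minutes for at least four hours. A rise above 10–20 ppm suggests malabsorption, which can be symptomless, but does not quantify water loss. Ask about later diarrhoea too.
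4. Calculate retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses. Dry samples to find the fraction, or try 0.75 to 0.90.
5. Compare drinks within each runner, counting no bowel movement as zero. Plot individuals, since a few with diarrhoea can dominate the mean.
6. Check against nude body mass change, plasma osmolality and plasma volume. Body mass still includes unabsorbed gut fluid.

If the ranking changes with the water fraction, call it unresolved. For your pilot, ask about bowel movements, present retention as an upper bound, and state how much extra loss would erase the difference.

The evidence is thin and justifies neither a fixed correction nor assuming that the stronger drink is worse. Your own collections will show whether it matters.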